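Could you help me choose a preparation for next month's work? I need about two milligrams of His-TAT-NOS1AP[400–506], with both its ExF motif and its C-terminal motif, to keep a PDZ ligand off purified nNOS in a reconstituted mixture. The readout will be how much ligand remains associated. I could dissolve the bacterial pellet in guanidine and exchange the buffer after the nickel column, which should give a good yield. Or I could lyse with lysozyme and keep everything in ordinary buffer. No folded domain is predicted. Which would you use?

Take the lysozyme route, even if you must grow more culture. Your experiment needs the weaker, C-terminal motif to sit in the PDZ pocket, and fragment from a denaturing protocol competes there about thirty times less effectively. It still binds nNOS fairly well, losing only about threefold in a no-wash pulldown, so it can easily pass for a good reagent.

First, follow an established native protocol in full. The advantage belongs to the whole procedure, so adding lysozyme to your guanidine method is no substitute.

Next, titrate nNOS into a fluorescent pocket-binding peptide and determine the probe's dissociation constant by polarization.

Then hold the probe at 1 µM and that same batch of His-nNOS[1–155] at 4 µM, add a dilution series of your fragment, and fit the competition constant using the probe's value. Expect roughly 1 µM.

Freeze some of this batch as the reference for later preparations. Release material for the reconstitution once it displaces the probe properly, and use that curve to guide your working concentration.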